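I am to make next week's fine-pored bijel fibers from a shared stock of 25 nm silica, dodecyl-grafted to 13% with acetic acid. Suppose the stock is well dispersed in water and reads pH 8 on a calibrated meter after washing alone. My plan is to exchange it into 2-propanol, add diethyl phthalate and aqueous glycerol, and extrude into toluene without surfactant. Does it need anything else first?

The usual route is to go straight from the washes into 2-propanol, and its flaw is that washing normally leaves these particles acidic. After three water washes I would expect about pH 3. At this grafting level, that means uneven fibers with pores up to some 10 µm, about ten times the size obtained after adding NaOH to reach pH 8.

My stock, however, already reads pH 8 in water. That is the target for 13% grafting, so I have no acidity to correct. Adding base out of habit would only carry it past the target and toward the region above pH 10 where silica dissolves.

I'll write the reading on the batch sheet, then centrifuge and redisperse in 2-propanol twice, aiming for 30–40 wt% solids. The precursor gets 16 wt% particles in liquids near the critical composition. As always, I'll image the fibers from the middle outward, and a few aligned water cavities won't alarm me.

I'm going ahead with the direct transfer and adding no NaOH.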